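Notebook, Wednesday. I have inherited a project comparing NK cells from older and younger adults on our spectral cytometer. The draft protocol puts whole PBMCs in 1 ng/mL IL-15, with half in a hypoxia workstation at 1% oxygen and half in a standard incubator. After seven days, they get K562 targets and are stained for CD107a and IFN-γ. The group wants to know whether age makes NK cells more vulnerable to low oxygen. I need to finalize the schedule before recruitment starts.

Seven days in IL-15 is long enough for my normoxic controls to divide repeatedly. Cytokine output falls with division, while hypoxic NK cells barely divide and keep theirs. By then I would expect higher IFN-γ in hypoxia and roughly equal CD107a, although division explains the CD107a part less well. If younger donors proliferate faster, their controls could fall further and make them look resistant to hypoxia.

1. I will move the main flow harvest to day 3, when both responses should be suppressed. I will keep whole PBMCs and K562 targets. Enriched NK cells may show little difference on either day, and antibody-coated targets may show an early deficit only in degranulation.

2. I will label the cells with a division-tracking dye before seeding and pilot days 3 and 7 in a few donors from each age group.

3. I will run the five-hour challenge at each culture's assigned oxygen level, alongside wells without targets.

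4. For each donor and marker, I will use the percentages of positive NK cells to calculate (stimulated − unstimulated at 1%) / (stimulated − unstimulated at 20%). Both arms will appear beside the ratio so that I can see a falling control.

5. Wherever IFN-γ is higher in hypoxia, I will compare cells with equal division counts. A shrinking gap would point to proliferation. I will make the same check before attributing any difference to age.

6. I will reserve day 7 for proliferation and a direct assay of target death, because killing stays impaired even when degranulation looks normal. If cells are scarce, reduced granzyme B staining would provide supporting evidence.

The evidence for this schedule is thin, and day 3 is not a proven optimum. The pattern may also depend partly on pressurized culture, since pressure can raise degranulation, so my pilot must confirm it in our workstation. If we switch to high-dose IL-15 or feeder-expanded cells, I will establish the timing again.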